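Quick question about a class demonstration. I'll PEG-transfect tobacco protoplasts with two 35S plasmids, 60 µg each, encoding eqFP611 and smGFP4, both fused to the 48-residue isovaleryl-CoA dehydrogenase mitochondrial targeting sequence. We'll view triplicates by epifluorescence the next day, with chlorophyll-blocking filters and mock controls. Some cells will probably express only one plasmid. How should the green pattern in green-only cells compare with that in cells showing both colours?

The green image reports where folded smGFP4 accumulates. Its own isovaleryl-CoA dehydrogenase presequence directs it into the mitochondrial matrix, so it needs nothing from the red construct. If targeting failed, fluorescence would fill the thin cytoplasmic layer and nucleus, which is readily distinguished from mitochondrial spots.

One conceivable complication is that the two proteins associate, allowing the red fusion to carry the green one into mitochondria. For this to make the two cell classes differ, the green fusion would have to target poorly alone and be efficiently rescued by its partner. Both carry the same functional presequence, however, and matrix import threads proteins through the membranes individually in an unfolded state. Piggyback transport is a feature of peroxisomes, which accept folded complexes. Moreover, eqFP611 forms oligomers with itself and is not expected to bind the distantly related jellyfish GFP appreciably. Competition for expression or import could make doubly transfected cells somewhat dimmer, but it would have to overwhelm import to change the pattern, which is unlikely with ordinary overnight expression.

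Other sources of light could also imitate a green signal. Chlorophyll is largely excluded by the filters, and the mock controls show the remaining autofluorescence, including that of damaged cells. Leakage from eqFP611 into a suitable green channel should be small, and any red-only cells provide a direct check.

The green pattern should therefore be essentially the same in green-only and two-colour cells: numerous small dots and short rods, often moving, in the cytoplasm between chloroplasts and around the nucleus. In cells expressing both plasmids, these should coincide with the red structures. Brightness and the green-to-red ratio will vary with plasmid uptake, and movement between exposures may produce slight offsets, but the localisation should remain mitochondrial.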